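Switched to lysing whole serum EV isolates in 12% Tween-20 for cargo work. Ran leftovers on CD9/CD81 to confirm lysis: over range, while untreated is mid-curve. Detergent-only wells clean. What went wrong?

Your lysis may well have worked, but CD9/CD81 can't confirm it in Tween. The assay counts anything carrying both markers, and concentrated Tween-20 can raise the signal, probably by splitting each vesicle into several detectable fragments. A two- to threefold gain could take a mid-curve sample over range, though you'll need to check this for your antibody pair.

Confirm opening with an internal protein such as ALIX or syntenin instead, which should become more accessible by immunoassay. If you need a disrupted negative control, sonicate a detergent-free aliquot for about 20 minutes, keeping it cool, so that few pieces carry both markers. Sonicators differ, so run a time course first.

Two other causes are worth considering:

- Concentrated Tween may interact with serum material to cause nonspecific binding or bead clumping, if you use beads. Your clean wells only rule out detergent acting alone. Further dilution or a size exclusion cleanup should help.
- The leftovers may have gone in more concentrated than the untreated sample, so check that both represent the same starting volume of isolate.

To tell these apart, split one isolate into untreated, 12% Tween and sonicated portions at equal input. Run each at your usual dilution and a further 1:4, 1:10 and 1:100, with isotype capture alongside.

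- If the Tween signal stays high, isotype is clean and sonication drops toward blank, fragmentation is the likely cause.
- If isotype capture also rises with Tween, you have nonspecific binding.
- If Tween and untreated agree after dilution, the boost probably came from unequal input or detergent in the well.

If the internal protein is released well, keep your Tween preparations and cargo results, and measure CD9/CD81 on untreated aliquots.

If release is poor, try fresh aliquots in 1% Triton X-100 with protease inhibitors for 30 minutes at room temperature, vortexing at the start and end. Then dilute to a level your assay tolerates, often 0.1 to 0.25%, and match the detergent in your calibrators. RIPA is the next option, but check that your cargo assay tolerates it.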